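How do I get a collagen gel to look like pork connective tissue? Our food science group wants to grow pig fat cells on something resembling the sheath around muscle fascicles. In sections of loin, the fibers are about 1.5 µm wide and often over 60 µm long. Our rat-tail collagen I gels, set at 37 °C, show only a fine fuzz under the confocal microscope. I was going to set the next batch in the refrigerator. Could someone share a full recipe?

Keep the gels at 37 °C and crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. That produces long, thick bundles like those in your perimysium. Refrigeration does enlarge fibers, but expect it to stop short of your target.

Buy the right size. At equal occupancy, 35–300 kDa PEG gives intermediate fibers and 1000 kDa gives short microfibers, perhaps because viscous solutions hinder assembly. Using no crowder gives the finest mesh, which is your fuzz.

1. Record fiber widths and lengths by ridge detection in confocal images of Picrosirius red-stained loin.
2. Work out the final PEG concentration in mg/mL as occupancy × M / (2.52 × R³). With occupancy 1, molar mass M of 8000 g/mol and hydrodynamic radius R of 2.5 nm, you need about 200 mg/mL. The radius is an assumption and gets cubed, so also try concentrations on either side.
3. Make a double-strength stock, about 400 mg/mL, in PBS.
4. Neutralize your acid-dissolved collagen to pH 7.5 at 2.25 mg/mL, then add an equal volume of stock. You will have roughly 1.1 mg/mL collagen. Any cells you want embedded go in now.
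5. Cast and leave for one hour at 37 °C.
6. Wash twice with PBS to clear soluble PEG, then add medium and seed.
7. Image by confocal reflectance and run the same ridge detection. Remember that the frame cuts off long fibers and resolution limits small widths. If the bundles are too big, use heavier PEG, recalculated for the same occupancy.

Measure stiffness as well, since bundled gels can be several times stiffer and your cells may respond to that. For a fine-fibered control, use 400 Da PEG at matched osmotic pressure.

The evidence comes from one laboratory's rat-tail collagen, so trust your own images. Don't assume it carries over to low occupancy or other crowders, or that density and alignment will match your loin.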